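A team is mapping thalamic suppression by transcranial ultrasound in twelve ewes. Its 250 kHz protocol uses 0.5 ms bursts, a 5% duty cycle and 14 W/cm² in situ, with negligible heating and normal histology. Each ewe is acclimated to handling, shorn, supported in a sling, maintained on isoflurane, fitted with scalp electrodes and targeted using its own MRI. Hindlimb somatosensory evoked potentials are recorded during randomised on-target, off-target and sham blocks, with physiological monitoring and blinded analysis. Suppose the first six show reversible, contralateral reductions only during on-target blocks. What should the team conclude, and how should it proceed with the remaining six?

The most obvious alternative to thalamic suppression is an auditory effect. Bursts of 0.5 ms at a 5% duty cycle repeat at 100 Hz and could reach the cochlea through the skull. However, off-target sonication should produce broadly similar sound, and a general change in arousal would not readily explain a reduction confined to the contralateral pathway. Drifting isoflurane depth or limb cooling could also shrink evoked potentials, but neither should follow randomised blocks and reverse when sonication stops. Electrical pickup from the transducer should likewise appear off target.

Ultrasound findings from rodents can transfer poorly because skull thickness and the size of the focus relative to the brain differ so much. Here the design suits the animal: 250 kHz crosses bone comparatively well, the intensity is specified in situ, and each ewe is targeted from its own MRI. The focus at this frequency is nevertheless elongated, and reflections within the skull may broaden it, so neighbouring nuclei or fibres could contribute. That limits anatomical precision without undermining the difference between targets.

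Thermal suppression and injury are poor explanations given negligible heating, normal histology and recovery of the response. Anaesthesia may alter the size of the effect, so the result cannot be assumed to hold in awake sheep, but it is common to all three conditions. Six animals also give only a rough estimate of magnitude, and stopping on an encouraging interim result would risk exaggerating it.

The team can provisionally conclude, with reasonable confidence, that sonication of the targeted thalamic region reversibly suppresses somatosensory transmission under isoflurane. The remaining six ewes should be run under the unchanged protocol, with blinding maintained, and all twelve analysed as planned with the animal as the unit of replication.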